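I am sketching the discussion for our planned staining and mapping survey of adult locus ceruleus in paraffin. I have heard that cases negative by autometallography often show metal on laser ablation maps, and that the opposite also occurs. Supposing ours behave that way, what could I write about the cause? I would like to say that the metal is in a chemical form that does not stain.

I can be firm about the disagreement itself. Roughly half or more of unstained cases map silver, mercury or bismuth, chiefly silver, and stained cases can map none.

Chemical form is only one possible explanation. The stain develops certain inorganic deposits, whereas ablation measures the element in any form. For stain-only cases, the deposits may lie below the ablation limit. But sampling, resolution and scoring could also produce mismatches. Metal differs between neurons and between sides, and a diffuse signal might map without any neuron having enough grains to score. Our paired sections won't settle which account is right.

So my wording could be: "The discordance may reflect chemical form and detection limits, or differences in sampling, resolution and scoring."

I should also report the processing blank and both silver isotopes, so readers can judge contamination and interference. I'll attribute grains to silver only if a silver-removal control supports it.

The practical advice holds under either account. I'll offer the causes as possibilities and state outright that identifying carriers requires both methods on every case.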